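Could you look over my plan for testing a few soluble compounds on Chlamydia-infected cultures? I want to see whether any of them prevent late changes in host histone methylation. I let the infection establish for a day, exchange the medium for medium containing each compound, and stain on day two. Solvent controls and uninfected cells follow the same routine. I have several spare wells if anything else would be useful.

The exchange after one day catches my eye, because refeeding alone can dampen the hypermethylation you hope to prevent. Your solvent controls remain valid, but they share that loss and cannot expose it.

Use the spare wells for infected and uninfected cultures that stay untouched. Deliver concentrated compounds or matching solvent into the medium already present, then check that solvent wells retain the untouched signal, since this workaround lacks direct validation. If any compound requires an exchange, refresh its control identically and keep the untouched wells to measure what you sacrifice.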